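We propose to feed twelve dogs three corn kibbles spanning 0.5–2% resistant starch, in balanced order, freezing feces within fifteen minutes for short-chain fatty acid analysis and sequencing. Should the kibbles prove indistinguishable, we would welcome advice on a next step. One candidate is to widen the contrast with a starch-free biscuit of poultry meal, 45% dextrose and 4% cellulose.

Sample deterioration is the usual suspect after a flat result, but your prompt freezing makes it unlikely. My concern is that the fallback reaches zero by introducing a major new ingredient. A reference that disturbs the subject can create differences unrelated to the factor being studied.

Dextrose at this level can cause diarrhea in dogs, probably osmotically, with raised fecal pH, depleted fatty acids and a shifted microbiota. You could trade a true null for a false benefit, since even a fourfold range of resistant starch at these low levels may change very little.

I would instead extend the range upward, keeping a thoroughly extruded version of the recipe as the low control. Assay the finished foods and pilot them for tolerance. Findings on sugar controls are mixed, so if you keep the biscuit, pilot that too, recording intake, weight and stool scores (aim for 3.5–4, where 1 is liquid and 5 is hard). Estimate the starch effect only from diets that pass.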